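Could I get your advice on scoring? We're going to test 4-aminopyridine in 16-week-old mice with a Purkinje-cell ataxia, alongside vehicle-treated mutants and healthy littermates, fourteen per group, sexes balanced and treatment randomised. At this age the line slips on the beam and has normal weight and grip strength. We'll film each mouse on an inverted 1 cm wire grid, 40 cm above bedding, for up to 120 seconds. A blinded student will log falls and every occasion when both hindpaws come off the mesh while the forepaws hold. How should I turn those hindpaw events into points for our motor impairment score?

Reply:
Before assigning points, consider what has to be true for more events to mean worse coordination. Weakness and body weight often dominate hanging tests, but both are normal in your line, so neither is a strong concern. Blinding and filming should make the count reproducible, and a mouse hanging by its forepaws is easy to recognise. Unequal observation time matters more, since an animal that falls at fifteen seconds has little chance to accumulate events, although dividing by time on the grid would largely handle that.

The harder question is why the hindpaws came off. Healthy mice climb under their cage lids for long periods, and letting go behind, swinging and travelling by the forepaws are part of that repertoire. A capable mouse may do the same on your mesh while turning or looking for a way down. An ataxic mouse with good grip may instead clamp on with all four feet and barely move. Some mutant events will be real slips, but your definition counts those together with voluntary releases, so the healthy littermates could plausibly score worst.

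That ambiguity carries straight into the drug comparison. If 4-aminopyridine improves coordination and the mutants begin moving freely, their count could rise and be read as deterioration. If a dose makes them unwell and still, it could fall and be read as rescue. Randomisation cannot separate those explanations, and neither can a rate per second. Asking the student to judge which releases were deliberate would only add a guess about intent.

I would give the hindpaw events no points. Make beam slips per crossing your primary measure, since you already know that they detect this line's deficit at this age, and report grid falls and latency separately. The hindpaw log can remain as a description of climbing behaviour. I cannot predict which group will show the most events, but I am quite confident that their direction is too ambiguous for an impairment score.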